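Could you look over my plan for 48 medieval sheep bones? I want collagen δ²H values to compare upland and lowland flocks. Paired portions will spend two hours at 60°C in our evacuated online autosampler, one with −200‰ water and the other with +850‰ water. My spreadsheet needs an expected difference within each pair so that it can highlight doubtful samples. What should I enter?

Enter 60–65‰, and treat roughly 45–105‰ as plausible. Collagen handled this way exchanges only around 6% of its hydrogen, generally 5–10%.

Don't start from the published 17–25%, or a discounted version of it, because you would flag good samples. Those values are largely from offline work and may include water picked up again during handling.

Correct each bone with its own fraction, f = (δheavy aliquot − δlight aliquot) / (1050α), and report the fractionation factor α. Experience elsewhere is mixed, so test this window against your first batch with acceptable standards.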